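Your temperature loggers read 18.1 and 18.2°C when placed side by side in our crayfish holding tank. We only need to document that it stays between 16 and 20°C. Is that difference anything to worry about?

No, that's good agreement. Typical loggers are accurate to about 0.2 to 0.5°C, so a 0.1°C difference is expected, and both readings are nearly 2°C from either limit.

Note the side-by-side check in your records, set them to log every 15 minutes or so, and report the daily minimum and maximum. Since you have two, put one near the inflow and the other at the far end at crayfish level, so your record covers the whole tank.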